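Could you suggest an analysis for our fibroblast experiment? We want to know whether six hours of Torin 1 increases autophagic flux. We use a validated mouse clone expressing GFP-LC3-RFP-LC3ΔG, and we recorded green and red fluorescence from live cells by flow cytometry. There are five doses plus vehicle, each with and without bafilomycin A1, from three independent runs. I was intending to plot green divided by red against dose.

Your intended plot is appropriate. The deciding question is whether the red protein travels to lysosomes with the green one. In tandem mCherry-GFP-LC3 it does, so both signals can fade within hours and their ratio can hide flux. That situation calls for scoring the colours individually against a control without LC3.

Your probe is cleaved into GFP-LC3 and a separate RFP-LC3ΔG. The red product cannot be lipidated and stays largely in the cytosol, which makes it a suitable reference. I would proceed as follows.

1. Select viable singlets expressing the probe, and calculate GFP/RFP for each cell.
2. Express each well's median relative to its same-plate vehicle.
3. Plot those values against dose, showing each run. A lower ratio indicates more flux.
4. Check that bafilomycin largely abolishes the decrease.
5. Confirm an effective dose with an LC3 immunoblot, with and without bafilomycin.

Reporter behaviour is not uniform across labs, so inspect RFP alone in your existing files as a routine check that it stays level across doses.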